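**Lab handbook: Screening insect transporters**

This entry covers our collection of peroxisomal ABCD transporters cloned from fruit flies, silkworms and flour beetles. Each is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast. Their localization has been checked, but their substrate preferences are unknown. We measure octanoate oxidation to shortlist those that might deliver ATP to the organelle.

1. Grow clones and empty vector overnight on 2% ethanol, which supports enough β-oxidation for screening.
2. Exclude oleate, the customary inducer, and its ester Tween 80. The resulting oleoyl-CoA apparently competes with ATP at ABCD2 and ABCD3, so insect relatives could also be missed.
3. Reject negatives from oleate cultures even when ABCD1 works, because that control prefers longer chains and tolerates oleate.
4. Compare each clone with vector in the same medium, then repeat with oleate added. Competition is only inferred, and a reduced gain would support it.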